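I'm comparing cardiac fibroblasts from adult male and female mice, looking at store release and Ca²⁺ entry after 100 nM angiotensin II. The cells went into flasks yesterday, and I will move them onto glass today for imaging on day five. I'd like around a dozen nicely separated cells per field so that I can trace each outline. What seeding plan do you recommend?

Let the cells touch. Widely separated fibroblasts become myofibroblast-like within about five days, weakening release and potentially erasing entry in both sexes. Put 10,000 pre-plated cells in a 10 µL drop, at most 6 mm wide, on dry glass. Keep it humidified in the incubator for one to two hours, then gently top up with 1–2 mL of medium. Image small regions within central cells, matching density between sexes. Aim above about 300 cells/mm², but confirm entry in your controls, because the evidence for that figure is limited.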